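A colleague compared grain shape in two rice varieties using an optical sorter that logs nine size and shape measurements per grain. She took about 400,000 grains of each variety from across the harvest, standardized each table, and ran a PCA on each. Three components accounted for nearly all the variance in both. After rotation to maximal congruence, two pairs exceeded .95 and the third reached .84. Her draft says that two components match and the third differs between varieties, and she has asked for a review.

Her reading is sound. A missed cutoff becomes misleading when each PCA has absorbed enough noise from its own sample to pull identical loadings apart, or when the rotation leaves shared and unshared components blended. With a few dozen noisy observations per group, I would ask for a simultaneous fit with some loadings forced equal, and would judge sharing by the variance lost.

Here each solution rests on hundreds of thousands of grains, so sampling error in the loadings is negligible. The retained components leave little variance unexplained, and she has already rotated them into the closest agreement available. Neither chance nor an unlucky orientation can plausibly account for a gap as large as the one between .84 and 1.

She should keep the separate PCAs and report the three coefficients as planned. A side-by-side table of loadings will show which measurements make the third component differ. The methods section should state the grain counts and the rotation used, and the conclusion can go forward as written.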